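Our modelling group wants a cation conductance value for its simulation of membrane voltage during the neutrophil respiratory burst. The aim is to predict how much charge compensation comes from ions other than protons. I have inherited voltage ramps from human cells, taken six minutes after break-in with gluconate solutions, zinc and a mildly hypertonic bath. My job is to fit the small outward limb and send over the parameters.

These ramps sum everything that conducts in a dialysed neutrophil. Dialysis itself activates the volume-regulated anion current despite mild hypertonicity, and incoming gluconate registers as outward current, just as departing cations do. Fitting the total would make the model overstate charge compensation by cations. Before supplying parameters, I need fresh ramps in amphotericin perforated patch, where the anion current stays essentially silent, though I must watch for spontaneous oxidase activity. Otherwise, I can record conventionally with 100 µM NPPB always present, after checking that it leaves the cation current unchanged.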